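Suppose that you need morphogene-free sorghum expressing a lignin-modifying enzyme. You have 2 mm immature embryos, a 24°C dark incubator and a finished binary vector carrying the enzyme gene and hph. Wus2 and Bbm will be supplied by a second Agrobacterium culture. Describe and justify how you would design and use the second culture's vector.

Model answer: The design requires one cell to act on behalf of another. Wherever a product must reach beyond its maker, an output that satisfies the maker may leave the recipients short.

Here the makers are cells with the morphogenes, and the recipients are cells with only the enzyme construct. The weak Axig1:Wus2 cassette, familiar from single-vector transformation, can yield no trait-bearing plants in this arrangement, probably because too little WUS reaches the recipients. The enzyme might then be wrongly judged harmful.

I would therefore drive Wus2 strongly enough to stimulate adjacent cells, using the maize PLTP promoter, with PLTP on Bbm as well. I would bring each culture to OD550 0.7, combine trait and morphogene cultures at 9:1, and infect for five minutes. After a week each of co-cultivation and rest, I would select on hygromycin and retain only trait-positive plants that test negative for morphogenes by PCR.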